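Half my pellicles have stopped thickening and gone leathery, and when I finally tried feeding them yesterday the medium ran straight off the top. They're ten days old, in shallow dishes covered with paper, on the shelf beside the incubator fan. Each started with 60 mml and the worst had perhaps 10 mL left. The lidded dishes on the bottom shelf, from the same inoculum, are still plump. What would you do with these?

They have dried out, so I'd move them away from the fan today, try rescuing the better ones, and start replacements. Going from 60 mL to 10 mL concentrates the acids and dries the top surface, where new cellulose is made. Your plump lidded cultures show that the inoculum was fine. Dried cellulose collapses into a tight skin that reswells poorly, which is why the feed ran off.

For those still flexible, restore roughly the original volume with sterile water, counting yesterday's feed. They have mainly lost water, so replacing it all with medium would leave them too concentrated. Free any edges stuck to the dish with a sterile spatula, wet the top with 1 to 2 mL of medium, fit loose lids and put them on the bottom shelf.

Give them three or four days. Fresh, glossy gel means they have recovered, although it will probably form a separate layer over the leathery one. If nothing appears within five days, harvest them, and do that now with any that are stiff right through. An hour or two in 0.1 M NaOH at 80 °C, followed by rinsing to neutral, should give usable thin films or practice pieces. Discard any with mould, and keep the rescued ones out of yield or strength comparisons.

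Start the replacements with about 10% inoculum from a healthy lidded dish, in medium 1.5 to 2 cm deep. An unsealed lid admits enough oxygen, and a tray of water in the incubator will slow evaporation. If you must use the fan shelf, stand the dishes inside a loosely closed plastic box with a cup of water. Begin feeding around day five to seven, adding a 1 mm layer every couple of days while the surface is still wet. Even small feeds can submerge a floating mat and start a separate sheet, so if you need one thick piece, anchor it by fixing sterile stainless steel mesh with roughly 1 mm openings at the liquid surface from the start.

Weigh each dish at setup and around each feed. Every gram lost is about a millilitre of water, and losing more than roughly 10% a week means it needs better cover.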